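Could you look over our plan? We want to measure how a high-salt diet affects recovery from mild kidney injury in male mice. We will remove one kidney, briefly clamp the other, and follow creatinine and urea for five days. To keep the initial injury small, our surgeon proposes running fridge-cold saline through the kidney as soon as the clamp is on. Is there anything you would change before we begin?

That saline rinse could defeat its purpose. In male rats, 30 minutes of warm clamping is mild, while adding cold saline can deepen and prolong injury. Saline is similarly damaging at 4 and 15 °C. Histidine-tryptophan-ketoglutarate (HTK) preservation solution does less harm, particularly at 4 °C.

Omit the flush if you can, and otherwise use 4 °C HTK. Results are mixed across labs, and mice may differ, including in tolerable clamp time. First pilot saline, HTK, clamp-only and repair-only groups at equal ischemia times, plus shams, following creatinine through day 5.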